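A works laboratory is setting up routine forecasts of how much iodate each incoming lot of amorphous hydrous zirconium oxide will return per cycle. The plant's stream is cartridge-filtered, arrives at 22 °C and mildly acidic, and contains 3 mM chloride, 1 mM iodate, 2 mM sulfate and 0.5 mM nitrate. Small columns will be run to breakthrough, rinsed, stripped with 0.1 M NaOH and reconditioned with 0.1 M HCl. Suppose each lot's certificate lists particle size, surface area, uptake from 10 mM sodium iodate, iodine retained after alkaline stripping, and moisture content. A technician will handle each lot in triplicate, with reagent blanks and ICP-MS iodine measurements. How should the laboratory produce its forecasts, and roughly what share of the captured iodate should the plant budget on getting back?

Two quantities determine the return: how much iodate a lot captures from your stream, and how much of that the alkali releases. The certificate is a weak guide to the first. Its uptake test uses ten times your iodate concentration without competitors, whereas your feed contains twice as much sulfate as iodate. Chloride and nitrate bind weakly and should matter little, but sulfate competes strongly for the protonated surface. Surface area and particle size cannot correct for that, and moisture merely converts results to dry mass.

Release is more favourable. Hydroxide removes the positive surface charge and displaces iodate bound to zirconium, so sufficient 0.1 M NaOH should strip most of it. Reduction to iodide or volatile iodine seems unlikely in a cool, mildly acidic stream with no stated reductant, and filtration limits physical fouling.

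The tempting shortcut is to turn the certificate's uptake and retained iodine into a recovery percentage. That requires the residue to form in your stream as it does in concentrated pure iodate. General principles leave this open, but limited experimental evidence on this oxide indicates that the residue depends on how it was loaded. It largely vanishes with about 1 mM iodate in the presence of sulfate, when uptake is only around 0.1 to 0.4 mmol/g and alkali usually releases essentially all of it. The mechanism is unproven. Carrying over the certified residue, as a percentage or an amount per gram, is therefore likely to understate your recovery.

The smallest useful check is one fresh column fed plant water until the effluent settles at the feed concentration. Sum the iodate removed, keeping negative terms if sulfate causes an overshoot, then rinse briefly and strip with 0.1 M NaOH. Recondition and repeat. If release matches capture, the certified residue does not apply. A shortfall confined to the first cycle is a start-up loss. A continuing shortfall counts as retention only if you find the iodine on the solid, and otherwise points to rinse losses or measurement error.

Base each lot's forecast on that procedure in your planned triplicates, over four cycles with the first reported separately. Meanwhile, budget on reduced capacity and close to 100% recovery of what is captured, possibly less in cycle one.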